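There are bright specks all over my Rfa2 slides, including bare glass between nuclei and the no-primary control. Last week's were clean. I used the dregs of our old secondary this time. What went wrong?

It's almost certainly aggregated secondary antibody. Clumps form with age and freeze-thawing and collect at the bottom of the tube, then stick to glass as readily as to nuclei. Their presence in the no-primary control clears your Rfa2 antibody.

Use a fresh tube, spin it at top speed in a microfuge for 10 minutes at 4°C, and pipette from the top. Try it on one no-primary slide before staining anything precious. If the specks persist, make fresh blocking solution and wash buffer and pass them through a 0.22 µm filter.

Aggregates rarely wash off and will pass for foci, so stain spare slides for counting if you have them. Storing the new secondary in small aliquots in the dark should help prevent a repeat.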